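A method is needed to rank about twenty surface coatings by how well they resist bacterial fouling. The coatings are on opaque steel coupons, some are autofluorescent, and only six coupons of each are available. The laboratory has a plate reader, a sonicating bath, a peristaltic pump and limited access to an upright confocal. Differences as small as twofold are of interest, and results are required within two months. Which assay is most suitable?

Use sonication followed by viable counts, which is unaffected by opacity or autofluorescence.

1. Run six independent batches, each with one coupon per coating and bare steel controls, in randomised positions.
2. Grow one relevant strain for 24 to 48 hours in dilute medium with gentle shaking, holding coupons vertically and masking uncoated faces.
3. Rinse identically, sonicate for about five minutes in buffer, vortex and plate dilutions in triplicate. Optimise recovery on bare steel first.
4. Compare log CFU per square centimetre, with batch as a blocking factor.

Twofold is only 0.3 log, so expect tiers with close neighbours unresolved. Use the confocal to check that sonication actually stripped the coupons. If coatings are biocidal, add a neutraliser and consider qPCR, since plating misses dead fouling.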